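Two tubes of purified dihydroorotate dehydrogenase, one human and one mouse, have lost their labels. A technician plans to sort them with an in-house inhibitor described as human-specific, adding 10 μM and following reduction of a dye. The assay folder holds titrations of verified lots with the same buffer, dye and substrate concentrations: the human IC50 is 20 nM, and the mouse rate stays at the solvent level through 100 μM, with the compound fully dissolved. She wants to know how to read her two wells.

Each well gives a rate proportional to the enzyme left uninhibited. For simple reversible inhibition, the ratio of inhibited to uninhibited enzyme is [I]/IC50. The fraction remaining is therefore 1/(1 + [I]/IC50), and a dose separates two enzymes when it lies well above one IC50 and well below the other.

Trouble arises when a specificity label comes from cells and the dose exceeds both biochemical IC50 values. For example, iFSP1 spares mouse FSP1 in cells but inhibits the purified protein in the NADH/resazurin assay, with an IC50 near 13 μM against about 0.3 μM for human. That pair calls for about 2 μM, because 30 μM substantially inhibits both.

Here, the folder already establishes selectivity in the very assay being used. At 10 μM, the human fraction is 1/(1 + 10/0.02), or about 0.2%, while mouse enzyme is unaffected even at ten times that dose.

She should proceed with 10 μM, subtract the enzyme-free blank, and divide by each tube's solvent rate. The inhibited tube is human, and the resistant one is mouse.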